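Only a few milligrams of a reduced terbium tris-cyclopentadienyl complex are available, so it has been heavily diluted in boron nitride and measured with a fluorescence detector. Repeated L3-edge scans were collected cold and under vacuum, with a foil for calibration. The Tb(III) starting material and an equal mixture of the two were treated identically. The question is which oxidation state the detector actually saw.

The usual approach reads valence from the main absorption peak, expecting a 7–8 eV drop on reduction, but that requires an added 4f electron. Here the electron occupies a diffuse 5d orbital and the drop is only 0.2–1 eV, so an intact sample resembles Tb(III).

A better test follows from the signal itself. For a dilute sample, fluorescence divided by incident intensity is proportional to absorption, μ. With trivalent fraction x, normalization gives

μ = xμ(III) + (1 − x)μ(II).

Differentiating twice with respect to energy preserves those weights:

μ″ = xμ″(III) + (1 − x)μ″(II).

Only the trivalent complex has a shoulder about 2–3 eV below its peak, and a shoulder produces a minimum in μ″. That minimum therefore weakens at x = 0.5 and vanishes at x = 0.

Differentiate all three spectra on one grid, using the lightest common smoothing that makes the precursor's minimum reproducible. If both references show it and the sample lacks it at comparable noise, the sample is predominantly Tb(II). No detection limit is established, so quoting purity requires a mixture series.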